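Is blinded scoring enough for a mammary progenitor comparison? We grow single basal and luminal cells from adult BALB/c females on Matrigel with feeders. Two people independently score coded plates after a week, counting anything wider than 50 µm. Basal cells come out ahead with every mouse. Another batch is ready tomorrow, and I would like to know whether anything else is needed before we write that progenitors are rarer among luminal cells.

Both scorers can agree perfectly and still miss the same clones. A shared cutoff penalizes whichever population grows smaller structures, and with luminal progenitors you should expect to overlook roughly half. Give tomorrow's batch a functional readout.

1. Score as usual, then collect each well individually, even where you saw nothing.
2. Digest with 5 mg/ml dispase at 37°C for 60–90 minutes, follow with 0.25% trypsin/EDTA for 3–4 minutes, and pipette apart.
3. Seed adherent cultures with irradiated fibroblasts in mammary colony medium containing serum and EGF. Include 10 µM Y-27632 and use 5% oxygen, or you will underdetect basal colonies. Dilute big clones and plate everything from the other wells.
4. Count epithelial colonies 6–7 days later.

Frequency is the share of assayed wells giving any colony. Output is a clone's colony count divided by the fraction seeded, and it deserves its own plot with medians. You may find that the populations differ mainly in output. Label your earlier batches as showing visible organoid formation only.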